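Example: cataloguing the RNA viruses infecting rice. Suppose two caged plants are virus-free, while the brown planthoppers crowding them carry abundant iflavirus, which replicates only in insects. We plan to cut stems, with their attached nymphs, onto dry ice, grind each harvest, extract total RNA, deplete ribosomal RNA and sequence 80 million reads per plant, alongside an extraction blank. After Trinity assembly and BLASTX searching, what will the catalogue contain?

What goes into the grinder is rice plus planthoppers, so the library will sample both. Freezing keeps the nymphs' RNA intact, and ribosomal depletion retains viral RNA. Honeydew and saliva may add more virus, but the whole insects are the main source.

Could the rice dilute it below detection? As a rough illustration, if nymphs supply 1% of the sequenced RNA and iflavirus makes up 0.1% of that, you would get 800 reads out of 80 million. At 150 bases each, that covers a 10 kb genome about twelvefold. Heavy infestation with abundant virus could give far more. The extraction blank won't flag it, because the virus arrives with the specimen, and BLASTX identifies relatives without establishing the host.

Your catalogue will therefore contain the iflavirus, probably as a prominent, nearly complete genome from both plants, along with any other abundant planthopper viruses, even though neither plant is infected. Remove nymphs, wash the stems and avoid egg-laying sites, then sequence the insects and uninfested plants separately and screen the rice libraries for planthopper reads. Since feeding can deposit virus inside stems, require evidence of replication in plant tissue, such as negative-strand RNA in insect-free new growth, before listing anything as rice-infecting.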